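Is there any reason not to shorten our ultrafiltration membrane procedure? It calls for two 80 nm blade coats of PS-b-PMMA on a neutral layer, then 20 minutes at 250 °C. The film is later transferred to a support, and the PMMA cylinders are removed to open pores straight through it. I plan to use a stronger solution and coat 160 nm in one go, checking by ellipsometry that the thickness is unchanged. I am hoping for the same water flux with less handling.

Keep both passes. With this polymer on a neutral surface, a pair of 80 nm coats produces vertical cylinders across the full depth. A single 160 nm coat produces randomly oriented cylinders, and they are still random after 20 minutes at 250 °C. Your ellipsometer would report the correct thickness, but you would have lost the straight channels your membrane is designed around. If the benefit comes from each coat briefly organizing as a separate thin film, then the step you want to drop is what provides that opportunity.

Look for time savings within the two-pass process. Workable settings are 1–3 wt% in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Whenever you adjust them, check that each pass still adds 80 nm and that the first coat stays largely intact, as toluene can dissolve it again. Confirm the orientation in an annealed cross-section.

I would cut handling by coating and annealing in batches, and make two 80 nm coats an explicit requirement of the procedure.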